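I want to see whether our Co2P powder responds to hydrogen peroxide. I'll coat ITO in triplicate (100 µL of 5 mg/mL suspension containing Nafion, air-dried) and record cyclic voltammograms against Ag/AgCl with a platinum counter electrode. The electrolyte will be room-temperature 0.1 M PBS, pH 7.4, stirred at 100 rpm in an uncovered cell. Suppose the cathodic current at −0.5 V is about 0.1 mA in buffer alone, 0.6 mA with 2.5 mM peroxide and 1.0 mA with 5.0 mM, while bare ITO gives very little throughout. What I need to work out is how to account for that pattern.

Let's start by subtracting the buffer current. We get 0.5 mA extra at 2.5 mM peroxide and 0.9 mA at 5.0 mM, or 0.20 and 0.18 mA per mM. That is close to proportional, and bare ITO does very little, so the coating is responsible.

Since the cell is open, we should ask how much of this could be oxygen, which can also be reduced at −0.5 V. Air-saturated buffer holds roughly 0.25 mM, but that oxygen is already present in our blank, whose entire current is only 0.1 mA. To explain the rise, its contribution would have to grow at least sixfold and then tenfold. With the same stirring and air exposure, it should remain a small, fairly steady background. Even if peroxide suppressed it completely, our increments would be off by only 0.1 mA.

Could the peroxide itself supply more oxygen? Cobalt surfaces can decompose it, and some of the resulting oxygen could be reduced at the film. However, half a milligram of immobilised powder is unlikely to enrich the whole stirred solution much during a few scans. Oxygen made and consumed within the film still gives a current that depends on both peroxide and coating, so this would affect the detailed mechanism while leaving the response real.

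We can therefore account for the pattern as electrocatalytic peroxide reduction at the Co2P coating, with each H2O2 taking up two electrons and two protons overall to give water. The 0.1 mA baseline is probably oxygen reduction plus charging and surface cobalt redox current. The slight shortfall from proportionality, if reproducible, fits finite surface kinetics or resistive voltage loss in the ITO. The powder responds to peroxide at roughly 0.2 mA per mM over this range, and the open cell is adequate to show it.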